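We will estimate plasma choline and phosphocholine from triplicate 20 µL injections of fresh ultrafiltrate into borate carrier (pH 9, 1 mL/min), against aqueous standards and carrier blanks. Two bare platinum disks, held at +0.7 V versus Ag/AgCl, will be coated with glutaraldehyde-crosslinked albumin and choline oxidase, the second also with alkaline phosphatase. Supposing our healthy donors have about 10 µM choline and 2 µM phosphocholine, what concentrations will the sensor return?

Choline oxidase makes hydrogen peroxide, which the platinum oxidises, and alkaline phosphatase lets the second disk also detect phosphocholine. Platinum at +0.7 V, however, oxidises other small molecules too, and crosslinked albumin does little to exclude them. Ultrafiltration removes protein but leaves roughly 300 µM urate and 50 µM ascorbate, together about 35 times the choline concentration. Choline can yield four electrons to their two, but conversion is incomplete and some peroxide escapes, so the interferents will dominate. Neither aqueous standards nor carrier blanks contain them, so neither corrects for this.

The sensor will therefore not return 10 and 2 µM. Apparent choline will be far too high, plausibly a hundred to several hundred micromolar depending on the coating, and will largely track each donor's urate. Subtraction will not rescue phosphocholine, because a mismatch of only a few percent between the disks' backgrounds would equal or exceed its signal. That estimate could even be negative, and tight triplicates would not reveal the error.

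Before running donor samples, we will put a permselective film, such as overoxidised polypyrrole or poly(o-phenylenediamine), beneath the enzyme layers and add an enzyme-free electrode to measure the remaining background. We will report concentrations only once physiological urate and ascorbate give a response well below that of 2 µM phosphocholine, and both analytes are recovered from spiked ultrafiltrate.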